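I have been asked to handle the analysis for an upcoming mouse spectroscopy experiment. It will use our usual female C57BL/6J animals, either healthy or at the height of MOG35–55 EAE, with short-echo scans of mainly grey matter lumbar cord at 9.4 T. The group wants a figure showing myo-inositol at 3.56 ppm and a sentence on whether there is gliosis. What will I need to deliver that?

First I need to know what I am plotting. My brain habits will mislead me here, because this cord has around four times the brain's glycine relative to creatine, sitting right on the myo-inositol multiplet. Fitted glycine goes up by nearly a third at peak disease. I think real glycine accumulation is the best explanation, but the fit could be absorbing extra myo-inositol too.

So both go into my basis set, and I will ask for a 14 ms echo time. I will run each group with and without glycine and compare residuals. I also need the correlation between the estimates, since a beautiful fit can still divide the peak wrongly.

I should expect to lose most EAE myo-inositol values. I will show the rejection counts and avoid writing "unchanged" about whatever survives.

If glycine helps the fit and is reliable and separable in both groups, my caption will attribute the rise to glycine as the probable source. If not, I will plot glycine plus myo-inositol. For the gliosis sentence, I will request stained sections.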